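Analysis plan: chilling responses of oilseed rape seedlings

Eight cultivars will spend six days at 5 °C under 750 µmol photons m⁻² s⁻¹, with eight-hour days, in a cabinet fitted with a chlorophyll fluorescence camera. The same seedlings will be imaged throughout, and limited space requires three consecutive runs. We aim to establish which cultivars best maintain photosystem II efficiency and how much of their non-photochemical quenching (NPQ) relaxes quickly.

The natural first choice would be to image every ten minutes, since saturating pulses add very little to the daily light. We will instead start at 60 minutes. In chilled Arabidopsis, more frequent measurement can substantially inhibit the plants, perhaps because pulses overload electron transport while carbon fixation and repair are slow. Such damage would pass for cultivar sensitivity. The evidence is thin and the limit may differ in rape, so we will test the schedule first.

1. Run a six-day pilot with our own pulse settings, comparing hourly imaged seedlings with neighbours measured only before dawn. Compare Fv/Fm daily and ΦPSII once at the end. Lengthen the interval if the hourly group does worse. Any faster schedule must pass the same test.
2. In every run, increase the light in stages, allow one day of acclimation, and record a warm baseline day before chilling.
3. Record Fo and Fm before each dawn, and calculate Fv/Fm = (Fm − Fo)/Fm.
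4. Record F′ and Fm′ hourly in the light. Calculate ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. Because Fm comes from that morning, NPQ will exclude quenching retained overnight.
5. After each daytime reading, darken the cabinet for two minutes and pulse again for Fm″. This lets most fast quenching relax, while longer darkness may itself stress the seedlings.
6. Calculate fast NPQ = Fm/Fm′ − Fm/Fm″ and slow NPQ = Fm/Fm″ − 1. Interpret the latter as a mixture of photoinhibition, zeaxanthin-related quenching and chloroplast movement.
7. Include the same two reference cultivars in all runs, and estimate run and cultivar variance for each trait. Withhold rankings for any trait dominated by run.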